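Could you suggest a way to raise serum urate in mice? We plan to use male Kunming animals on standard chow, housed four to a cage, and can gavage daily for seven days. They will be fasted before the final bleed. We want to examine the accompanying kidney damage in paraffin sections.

The usual choice is to inhibit uricase with oxonate, so I first asked whether leftover enzyme could hide the block. In worm gonads, similarly, detergent still strips the nuclear lining after some of its phosphorylation sites are lost, possibly because the others suffice.

Such masking requires the remnant to keep up. It probably does when urate stays flat in ICR mice gavaged for one to three days. You, however, have Kunming mice and a full week, conditions in which inhibitor alone can raise urate and injure kidneys.

Go ahead with potassium oxonate at 250 mg/kg daily against saline, without a urate precursor. Laboratories get differing results, so confirm the rise and sampling time in your first cohort.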